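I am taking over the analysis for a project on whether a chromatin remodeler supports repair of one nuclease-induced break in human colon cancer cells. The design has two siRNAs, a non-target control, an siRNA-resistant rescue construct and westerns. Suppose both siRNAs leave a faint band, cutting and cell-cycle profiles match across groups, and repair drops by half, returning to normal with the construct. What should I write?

Labeling this inconclusive because some protein remains would throw away a real result. I worry about leftovers when repair is unchanged, since SIRT1 in human cancer cells can still give substantial ChIP signal at a break after a strong knockdown. Here, though, repair falls and the rescue restores it. Whatever remains at the site, the depletion is enough to matter, and my conclusion doesn't depend on the protein being absent. I'll make the usual comparison with controls and write that the remodeler is needed for efficient repair in these cells.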